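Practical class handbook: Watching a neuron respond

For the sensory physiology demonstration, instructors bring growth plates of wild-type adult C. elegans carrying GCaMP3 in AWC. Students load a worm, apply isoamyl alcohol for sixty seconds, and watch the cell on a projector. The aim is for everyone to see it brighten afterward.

The brightening comes from calcium rising in AWC when odor disappears. Worms fresh from food may give no visible rise at all.

1. Move the animals to food-free plates beforehand, since deprivation can be a prerequisite for responding.

2. Rehearse with separate groups at 0, 15, 30, 60 and 120 minutes off food, counting chip time. The required wait is unknown and findings differ between labs, so check yours.

3. Stagger class transfers to match the shortest reliable interval, so that every student gets a comparably deprived worm.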